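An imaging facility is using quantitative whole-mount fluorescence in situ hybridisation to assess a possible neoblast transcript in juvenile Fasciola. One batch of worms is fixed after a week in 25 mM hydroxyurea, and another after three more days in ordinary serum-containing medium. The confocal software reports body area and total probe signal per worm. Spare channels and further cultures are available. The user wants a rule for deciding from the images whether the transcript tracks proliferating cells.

Question 1. If the second batch is larger, should its probe signal also have recovered?

No such recovery should be assumed. After this exposure, body area can rise by about a fifth in three days while EdU-positive nuclei stay near a seventh of untreated numbers. A neoblast transcript should remain low, whether it is measured by imaging or by qPCR. A rule requiring the signal to return could reject the right gene.

Question 2. How should the worms be prepared and scored?

First, renew the hydroxyurea daily, as it is unstable in solution, and fix age-matched untreated worms with each batch. Second, label all groups on the same EdU schedule. Continuous 500 µM EdU marks descendants too, so use a final 24-hour pulse in separate worms to see current proliferation. Third, add probes for nanos and argonaute, keep the imaging settings constant, and divide each readout by its age-matched control. These markers show how large a decrease to expect, since signal need not fall in step with nuclear counts. Fourth, advance the candidate if it drops with the markers and stays down while they and EdU stay down. A solitary rebound points towards growth or relief from stress. Finally, look for reduced signal after seven days without serum, and confirm co-localisation with the markers in untreated worms.

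Question 3. When would it be fair to require the signal to return?

It is fair once EdU labelling has been shown to return. Pilot lower doses, shorter exposures and longer washouts, take the mildest treatment that suppresses labelling, and verify recovery directly. About 10 mM inhibits growth, but is not known to be reversible. The evidence at 25 mM is itself slim: it does not prove permanent loss, and the transcript behaviour is a prediction. If the facility sees proliferation recover, it should expect the signal to follow.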